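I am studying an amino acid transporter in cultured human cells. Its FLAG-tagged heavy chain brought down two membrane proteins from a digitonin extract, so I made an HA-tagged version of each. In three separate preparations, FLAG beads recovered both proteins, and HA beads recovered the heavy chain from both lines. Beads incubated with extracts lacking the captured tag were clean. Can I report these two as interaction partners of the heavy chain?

The usual test is to ask whether each protein recovers the other, and here you can simply apply it. It misleads when a reverse pull-down fails, since true membrane subunits may precipitate in only one direction. Native gel co-migration, with untagged controls and a detergent titration, would then lead the decision. Experience of such failures varies between labs, so each system needs checking. You have checked yours: both directions worked repeatedly with clean controls, leaving nothing to discard wrongly. Report both as interaction partners, and show the inputs, eluates and controls.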